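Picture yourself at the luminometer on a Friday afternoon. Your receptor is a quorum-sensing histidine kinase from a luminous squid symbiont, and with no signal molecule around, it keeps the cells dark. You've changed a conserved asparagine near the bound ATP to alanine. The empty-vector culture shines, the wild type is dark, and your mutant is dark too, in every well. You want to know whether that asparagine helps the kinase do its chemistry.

You can't tell yet. A limping kinase may still deliver enough phosphate to keep the lights off, and no Western blot or extra plate will expose the limp.

So purify mutant, wild type and a control lacking the acceptor histidine. Give them gamma-labeled ATP, run gels, and follow background-subtracted label per protein while it's still climbing linearly. Do that at least three times. Divide the mutant's slope by wild type's. If the ratio falls clearly below wild-type variation, say under half, your asparagine matters, however dark those cells were.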